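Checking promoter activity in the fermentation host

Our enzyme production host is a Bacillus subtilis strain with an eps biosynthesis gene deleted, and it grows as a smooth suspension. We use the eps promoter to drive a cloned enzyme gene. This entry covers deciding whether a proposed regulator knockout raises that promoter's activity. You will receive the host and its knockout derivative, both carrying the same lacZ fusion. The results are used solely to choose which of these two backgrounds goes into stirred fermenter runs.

The standard approach compares the two strains directly, and its weakness appears when matrix-deficient cells stand in for normal biofilms. The matrix deletion can create a regulatory effect that producing cells scarcely show. Here the deletion host is itself the subject of the decision, so the direct comparison is correct and no matrix-intact strains are needed.

1. Grow independent cultures of both strains together in production medium with aeration, because regulation depends on growth conditions.
2. Sample at matching growth stages and record OD600. Density is a sound denominator for these even suspensions.
3. Permeabilize the cells, add ONPG and stop the reaction while color is still developing linearly, so that absorbance tracks enzyme level.
4. Compute Miller units as 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). The A550 term corrects for scattering by debris.
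5. Record the ratio and absolute gain with their uncertainty, since a large ratio over a tiny baseline may be of little use.
6. Take the better background forward and confirm enzyme yield, because the reporter measures only promoter activity.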